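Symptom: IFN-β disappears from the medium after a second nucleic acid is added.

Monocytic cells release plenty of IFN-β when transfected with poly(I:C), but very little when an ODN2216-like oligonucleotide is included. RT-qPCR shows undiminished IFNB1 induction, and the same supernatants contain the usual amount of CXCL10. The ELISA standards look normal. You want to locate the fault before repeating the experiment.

CXCL10 can escape a translational shutdown that silences interferon, so normal secretion guarantees neither healthy cells nor normal synthesis. Measure viability and translation against a control oligonucleotide whose terminal guanines are thymines.

Apply 100 µg/ml cycloheximide eight hours after transfection, then run cytosol through a 10–50% sucrose gradient. Flattened polysome peaks at 254 nm mean global shutdown. Add equal foreign RNA to four fractions before extraction and RT-qPCR, and normalize each transcript's 2^(Ct_spike − Ct_target) values to sum to one. Escape appears as CXCL10 shifting heavier while IFNB1 shifts lighter.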